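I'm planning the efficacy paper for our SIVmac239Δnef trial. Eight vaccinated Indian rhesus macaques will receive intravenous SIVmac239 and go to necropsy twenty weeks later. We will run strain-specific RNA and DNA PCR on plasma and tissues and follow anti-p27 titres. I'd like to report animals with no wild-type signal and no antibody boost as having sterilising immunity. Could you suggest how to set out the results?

Hold back the word "sterilising". Even among animals passing your tests, lymph node CD8+ T cells respond to Nef, which your vaccine lacks, probably reflecting controlled or cleared infection.

At necropsy, measure mesenteric node cytokine responses to challenge-specific Nef peptides. Stain spleen for wild-type Nef too, though expect it to look uninfected with this vaccine. Since background remains possible, run both blind against matched vaccinated, unchallenged animals, plus naive and infected controls.

If only challenged animals respond, report probable controlled or cleared infection, keeping existing classifications where T cells are the sole evidence.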